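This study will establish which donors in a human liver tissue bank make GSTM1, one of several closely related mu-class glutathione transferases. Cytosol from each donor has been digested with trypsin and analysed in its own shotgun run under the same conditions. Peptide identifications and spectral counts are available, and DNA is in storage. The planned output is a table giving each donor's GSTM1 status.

Plot each donor's coverage against the mean count of fixed, non-overlapping GSTM1-exclusive peptides spanning the protein. Coverage is 100 × residues covered by exclusive peptides / residues they cover in any donor. Donors lacking the gene can yield several such peptides, so accepting two can overcall presence, and demanding zero may never establish absence.

Place cutoffs between the clusters. Score strong, nearly complete coverage as present and faint, patchy coverage as probably absent, leaving others unresolved. Error rates are unknown, so verify representative calls by sequencing.

For any tandem mass tag follow-up, compare intensities with same-batch known negatives and confirm independently, because negatives there can appear almost fully covered.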